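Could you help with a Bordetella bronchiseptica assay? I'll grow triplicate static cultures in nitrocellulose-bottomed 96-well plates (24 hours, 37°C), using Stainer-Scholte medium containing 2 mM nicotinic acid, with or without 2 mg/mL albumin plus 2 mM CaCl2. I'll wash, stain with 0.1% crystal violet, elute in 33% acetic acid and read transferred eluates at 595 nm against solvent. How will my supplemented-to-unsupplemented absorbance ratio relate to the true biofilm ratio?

Crystal violet stains more than biofilm. On polystyrene that usually adds little background, but nitrocellulose is porous and holds the dye strongly through washing. Acetic acid will release some of it into your eluates, and a solvent blank won't subtract it.

Nor can you assume that both groups share the same background. Nitrocellulose binds roughly 100 µg of protein per cm², or about 30 µg per well, and 100 µL of supplemented medium supplies 200 µg of albumin. Those membranes will become coated with protein, which can both bind dye and mask sites on the membrane. Shared background pulls your ratio toward 1, while the coating could shift it either way, even without bacteria.

Use polystyrene if you can, and subtract sterile wells of each medium processed identically. If nitrocellulose is essential, check those blanks first, and use viable counts of detached cells if the background dominates.

As planned, your ratio will not reliably track the true biofilm ratio. It will probably be compressed toward 1, with an additional bias from albumin.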